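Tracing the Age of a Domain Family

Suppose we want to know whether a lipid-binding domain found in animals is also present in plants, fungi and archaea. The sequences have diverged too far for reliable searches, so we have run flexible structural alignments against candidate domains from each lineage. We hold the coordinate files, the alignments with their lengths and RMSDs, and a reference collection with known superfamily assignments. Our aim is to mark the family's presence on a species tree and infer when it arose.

One false homolog in a distant lineage can push the inferred origin far back, so the date depends on how hits are accepted. The RMSD obtained after fragments have been moved independently is a weak guide. Unrelated proteins are built from similar short fragments, and bending conceals their different arrangements, even when bends are limited or penalized. Let the aligner decide which residues correspond, but measure their agreement in one rigid superposition.

1. Export the N matched pairs. Where possible, take them before any final extension under a rigid distance cutoff, which shifts both length and RMSD.

2. Look up their Cα positions in the original files, ignoring all fragment transformations. This step matters most, because refitting a bent model leaves the bends in place.

3. Subtract from each set its own centroid to obtain column vectors aᵢ and bᵢ.

4. Build H = Σ bᵢaᵢᵀ and find its singular value decomposition, H = USVᵀ. The rotation is R = V diag(1, 1, det(VUᵀ)) Uᵀ.

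5. Evaluate RMSD = √(Σ‖aᵢ − Rbᵢ‖²/N) over every pair, however badly it fits. The result should generally exceed the bent value for those residues.

6. Define s = RMSD − mN. On reference training pairs, select m and an upper limit for s that reject the most nonhomologs at the sensitivity you need, such as 90%.

7. If a p-value is wanted, standardize s by the mean and standard deviation of random unrelated pairs, verify that a normal distribution fits, and use its lower tail.

8. Because the size of the advantage is uncertain, compare rigid and bent true negative rates at equal sensitivity on held-out superfamilies. Treat hard decoys separately from the easier random pairs.

Now map the accepted hits onto the tree. Seek independent support for any hit that determines the date, since these scores are not known to distinguish common ancestry from a merely shared fold. Before recording an absence, examine rejected candidates for large hinge motions and consider scoring their domains individually.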